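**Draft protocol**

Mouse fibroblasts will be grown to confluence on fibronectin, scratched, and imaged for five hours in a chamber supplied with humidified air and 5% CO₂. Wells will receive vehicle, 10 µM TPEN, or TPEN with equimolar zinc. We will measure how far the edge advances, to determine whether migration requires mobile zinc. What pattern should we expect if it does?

**Comments**

The draft treats everything lost under one reagent as the work of one substance. When a reagent affects two contributors, that arithmetic merges them. Honey researchers meet this with catalase, which destroys peroxide but also weakens a second antibacterial component, methylglyoxal, making peroxide look more important than it is.

If migration requires zinc, expect slowing with TPEN and recovery with zinc. Unfortunately, a requirement for copper predicts exactly the same pattern, so you could report a zinc dependence that doesn't exist.

In your aerated chamber, TPEN will draw Cu(I) away from even strong ligands, as oxidation locks it onto the chelator as Cu(II). Zinc-occupied TPEN leaves that copper alone. Revise as follows.

1. Add PSP-2, a cell-permeant Cu(I)-selective chelator, and PSP-2 preloaded with equimolar Cu(I). Impermeant bathocuproine disulfonate is no substitute.
2. Check both for toxicity at 10 µM for five hours, then run them beside vehicle and TPEN.
3. Confirm which metals fell by inductively coupled plasma mass spectrometry.
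4. If PSP-2 slows migration and its complex doesn't, implicate copper. If PSP-2 depletes copper without slowing migration, favour zinc, keeping iron and manganese as candidates.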